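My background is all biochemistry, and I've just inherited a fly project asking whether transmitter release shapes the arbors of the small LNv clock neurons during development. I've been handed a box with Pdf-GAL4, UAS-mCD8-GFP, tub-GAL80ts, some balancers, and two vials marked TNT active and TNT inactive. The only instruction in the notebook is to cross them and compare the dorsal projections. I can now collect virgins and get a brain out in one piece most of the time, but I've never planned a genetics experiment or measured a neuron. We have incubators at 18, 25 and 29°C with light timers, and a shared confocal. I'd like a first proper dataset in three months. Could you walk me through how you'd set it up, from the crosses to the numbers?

I'd compare active TNT, inactive TNT and GFP alone, with expression only during development. The inactive toxin may retain some activity and slightly alter branching, so as your only control it could hide a subtle effect. First check the insertion chromosomes, then use the balancers to build a Pdf-GAL4, UAS-mCD8-GFP, tub-GAL80ts stock. Allow six to eight weeks, longer if recombination is needed. Build the GAL4 and GFP stock first, and pilot it against both TNT lines.

Cross about ten virgins to five males, three vials per genotype, under 12:12 light and dark. For GFP alone, use males from the TNT lines' background strain. GAL80ts blocks expression at 18°C and permits it at 29°C. Raise progeny at 29°C (about eight days) and dissect within a day of eclosion, while GFP is still present. Include siblings kept at 18°C (about nineteen days) as uninduced controls, traced using anti-PDF. If construction stalls, skip GAL80ts and compare at 25°C, leaving timing for later.

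Use one sex and dissect two hours after lights on, because these arbors remodel daily. Fix for 20 minutes in 4% formaldehyde, stain for GFP and PDF, and take 40x stacks at 1 micron steps.

Aim for 15 brains per group across three independent crosses. Score one hemisphere each, blind, in Fiji, using total Sholl crossings at 10 micron intervals from the first dorsal branch point. Within each temperature, compare both TNT lines with GFP alone and with each other, reporting confidence intervals and accounting for cross.

TNT cleaves synaptobrevin but may spare PDF release, so a negative result won't exclude peptide signalling.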